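Can a sample be mistreated and still give a good measurement? Alkali separates DNA strands, which should defeat sequencing preparations that need them paired. Yet tuberculosis cultures extracted with the alkaline GenoLyse kit sequence well after clean-up. Enough DNA survives or re-forms, although nobody knows how.

Likewise, spiders shelved for years in concentrated ethanol can supply enough RNA to reconstruct thousands of coding sequences. Drying probably slows decay, and fragments are sufficient. Rejecting either source untested would waste recoverable information.

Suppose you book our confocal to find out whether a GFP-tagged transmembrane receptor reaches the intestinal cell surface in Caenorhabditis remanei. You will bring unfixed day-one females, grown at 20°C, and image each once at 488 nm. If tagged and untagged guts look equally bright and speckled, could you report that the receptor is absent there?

That negative would rest on one preparation, the one customarily chosen to protect the label. Yet labels can be tougher than the organisms carrying them, so destructive alternatives should be tested before being excluded. Fixation corresponds to the alkali or long storage, and membrane-bound GFP to the readable remnant. Staying with live worms could turn a masked receptor into a supposedly absent one.

The particular treatment we suggest comes from C. elegans adults. Brief fixation in 95°C water, with no chemicals, nearly eliminates their gut autofluorescence at 488 and 561 nm, while membrane-anchored reporters generally hold their brightness and location. Soluble and mitochondrial reporters do badly, and lumen shape changes. The mechanism is unknown, and success in C. remanei needs testing.

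Give rinsed worms about 1 ml of preheated water for several seconds to a minute, then cool promptly. Include untagged animals and a known visible membrane reporter, each compared with live siblings at identical settings. If background falls and that reporter persists, image your receptor again. Report any remaining negative as undetected at that sensitivity.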